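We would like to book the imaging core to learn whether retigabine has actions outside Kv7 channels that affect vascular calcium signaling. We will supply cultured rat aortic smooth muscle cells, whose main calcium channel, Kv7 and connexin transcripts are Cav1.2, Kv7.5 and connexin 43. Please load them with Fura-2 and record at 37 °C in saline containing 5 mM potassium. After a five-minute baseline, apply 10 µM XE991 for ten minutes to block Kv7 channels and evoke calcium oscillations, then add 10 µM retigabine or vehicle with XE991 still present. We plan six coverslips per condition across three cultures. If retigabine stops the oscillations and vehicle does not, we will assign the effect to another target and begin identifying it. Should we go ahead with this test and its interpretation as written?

Our interpretation depends on Kv7 staying unavailable after retigabine arrives, so let's consider what happens to those channels. XE991 reduces potassium current, the cells depolarize, Cav1.2 opens and Fura-2 reports oscillations. That tells us we have blocked enough current to cross a threshold, which could happen with some channels still unblocked.

Could we rely on 10 µM for ten minutes? It is a customary treatment, but XE991 inhibition favors activated channels, and Kv7.5 is among the less sensitive subtypes. Retigabine shifts activation toward more negative voltages, so it could recruit whatever remains, although results differ between labs on how much Kv7.5 current it can recover in 10 µM XE991. In 5 mM potassium, that current is outward, and in cells with high input resistance a little may repolarize them enough to stop the oscillations. Connexin 43 coupling could then spread the effect to their neighbors. We could get exactly our predicted result entirely through Kv7.

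The vehicle arm handles solvent effects and spontaneous rundown, and ratio imaging largely handles dye loss. Three cultures address reproducibility. None of these separates residual Kv7 opening from another action, such as Cav1.2 inhibition.

We can separate them by removing the ability of potassium channels to repolarize the cells. With 60 mM potassium outside and roughly 140 mM inside, the potassium equilibrium potential is 61.5 × log(60/140), or about −23 mV. Opening Kv7 would then hold the membrane near a voltage where Cav1.2 still admits calcium.

So we should book the core with a revised test, comparing retigabine with vehicle in 60 mM potassium, substituted for sodium, with XE991 present. We should finish with nifedipine to confirm that the calcium plateau depends on L-type channels. Suppression by retigabine there would justify seeking another target, while no suppression would leave the oscillation result unassigned. We can reasonably expect retigabine to dampen the oscillations and be confident that this alone is ambiguous, but whether its effect survives high potassium is an open question.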